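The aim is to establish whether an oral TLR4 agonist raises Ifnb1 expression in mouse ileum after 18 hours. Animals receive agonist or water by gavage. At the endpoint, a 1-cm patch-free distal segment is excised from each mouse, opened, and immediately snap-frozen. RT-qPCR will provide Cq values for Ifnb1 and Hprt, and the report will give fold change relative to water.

Each frozen segment will be homogenized whole. A separate villus sample is needed when ileum spends hours in culture, because villi detach into the medium and can take the response with them. Here, exposure occurs in the animal and the tissue is frozen at excision, so the villi enter the extraction with the segment.

We will calculate ΔCq as Cq(Ifnb1) − Cq(Hprt) and compare groups by Welch's t-test, with one value per mouse. Fold change will be reported as 2^−(mean agonist ΔCq − mean water ΔCq), with its confidence interval.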